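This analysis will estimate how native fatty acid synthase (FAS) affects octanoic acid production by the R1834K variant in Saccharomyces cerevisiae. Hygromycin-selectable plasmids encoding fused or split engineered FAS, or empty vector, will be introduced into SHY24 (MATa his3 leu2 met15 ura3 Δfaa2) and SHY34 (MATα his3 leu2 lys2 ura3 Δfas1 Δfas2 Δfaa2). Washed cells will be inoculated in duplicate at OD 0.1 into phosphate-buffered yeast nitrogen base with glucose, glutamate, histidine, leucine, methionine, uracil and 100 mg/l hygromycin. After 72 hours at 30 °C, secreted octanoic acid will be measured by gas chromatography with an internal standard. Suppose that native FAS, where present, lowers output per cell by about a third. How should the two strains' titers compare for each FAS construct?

If both strains grew equally, I'd expect SHY24 to give about two thirds of SHY34's titer with either construct. But they differ beyond FAS, so I need to check what else matters. Mating type should have a small effect beside a one-third change.

The auxotrophies are more serious. SHY24 needs histidine, leucine, methionine and uracil, and all are supplied. SHY34 carries lys2, and I see no lysine in the medium. Yeast nitrogen base won't provide it, glutamate cannot bypass the block, and the FAS plasmids don't complement it. Could carryover suffice? The cells are washed, so internal stores might allow roughly a doubling or two from OD 0.1, against the five or more I'd expect from SHY24.

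So I expect the comparison to reverse. With both fused and split FAS, SHY34 will barely grow and will make little octanoic acid, leaving SHY24 with much higher titers for reasons unrelated to native FAS. I'd add lysine to the shared medium, at roughly 50 to 100 mg/l, and record final OD. SHY34 should then give about 1.5 times SHY24's output per cell, although its empty-vector control still won't grow without fatty acids.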